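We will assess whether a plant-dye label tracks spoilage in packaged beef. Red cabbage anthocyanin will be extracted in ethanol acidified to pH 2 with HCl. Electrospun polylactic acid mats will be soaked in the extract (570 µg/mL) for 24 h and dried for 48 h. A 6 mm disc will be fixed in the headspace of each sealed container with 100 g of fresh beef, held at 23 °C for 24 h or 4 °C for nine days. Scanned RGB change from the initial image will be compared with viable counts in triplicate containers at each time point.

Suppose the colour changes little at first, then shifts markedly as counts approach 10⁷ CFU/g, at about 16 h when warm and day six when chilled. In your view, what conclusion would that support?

The signal begins with bacteria, which use the meat's glucose first and release more ammonia and amines as they turn to amino acids at high counts. Most of that base stays protonated in the meat, and only a small volatile fraction reaches the disc. There it neutralises any acid remaining after drying and shifts the anthocyanin's colour. The disc holds only micrograms of dye, so little base is needed, and a quiet period followed by a marked change is the expected shape.

Water also travels from meat to disc, and hydration can alter or fade anthocyanin colour. However, a sealed container with 100 g of wet beef becomes nearly saturated within roughly an hour or a few hours, even when chilled, and a thin mat follows soon afterwards. To explain the result, moisture would have to do little for five days and then act abruptly on the sixth. It could add an early offset or help ammonia react, but it fits the main shift poorly.

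The dye could also degrade on its own, but that should give gradual drift from the start. It would be a considerable coincidence for fading to accelerate at the same bacterial count on two schedules ninefold apart.

The result would support the conclusion that the label tracks microbial spoilage in this beef and packaging at both temperatures, most plausibly through volatile bases, and signals at around 10⁷ CFU/g. It marks the onset of spoilage, without measuring lower counts or showing that the meat is safe.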